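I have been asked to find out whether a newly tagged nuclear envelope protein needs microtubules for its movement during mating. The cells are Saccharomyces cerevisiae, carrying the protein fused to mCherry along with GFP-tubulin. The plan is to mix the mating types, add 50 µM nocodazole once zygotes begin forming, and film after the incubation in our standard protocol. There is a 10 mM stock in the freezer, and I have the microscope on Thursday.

Is there any reason to change the dose? I would worry if I were borrowing it for a filamentous fungus and filming straight after mounting. In Podospora anserina, bundles can remain at 175 µM, and immediate clearance takes about 350 µM. Leftover bundles could keep cargo moving and make it seem independent of microtubules. That situation calls for a stronger stock and a titration into the hundreds of micromolar, checked against tagged tubulin, since the evidence is sparse and labs do not all agree.

These cells, however, are budding yeast, the organism for which about 50 µM is the usual dose. Nothing is being transferred between species, and a much higher concentration would only add risks of precipitation and toxicity.

I will follow the protocol as written. Using 5 µL of stock per mL of final culture gives 50 µM and 0.5% DMSO, so the control gets 0.5% DMSO too. I will confirm microtubule loss in the GFP channel as I normally would, then compare the protein's movement in treated and control zygotes.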